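A marker is specific only among the cells on which somebody has tried it. Sort heart-lining cells from a stem-cell culture using CD31 and CD144, and you also collect blood-vessel cells, which carry both. Their genes then appear in what you call a heart-lining profile.

Or use fluorescent streptococcal capsule sugars to find the B cells that recognise them. Other B cells light up too, probably through sugar-binding receptors called Siglecs. The chemistry is different, but again strangers get into the tally.

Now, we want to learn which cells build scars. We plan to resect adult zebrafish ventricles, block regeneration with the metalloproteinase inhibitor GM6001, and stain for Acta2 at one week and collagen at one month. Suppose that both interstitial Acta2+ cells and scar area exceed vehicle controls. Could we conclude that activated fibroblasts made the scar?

Notice that one stain would name the culprit, so anything sharing it gets the same name. Acta2, trusted from mammalian hearts, is our CD31. And our strangers? The extra Acta2+ cells under this inhibitor, which lack a col1a2 fibroblast reporter. The scar merely makes the misidentification persuasive.

In resected zebrafish hearts, you cannot read Acta2 as fibroblast activation. As it happens, these fibroblasts induce postnb and fn1a/b with no detectable rise in acta2, and might contribute to scarring without it. So identify them with a col1a2 or tcf21 reporter, exclude endothelium with fli1a, and measure their abundance and those genes. From the stain alone, report "more interstitial Acta2+ cells of undetermined identity". Don't write "myofibroblast-like", and don't assign them the scar.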